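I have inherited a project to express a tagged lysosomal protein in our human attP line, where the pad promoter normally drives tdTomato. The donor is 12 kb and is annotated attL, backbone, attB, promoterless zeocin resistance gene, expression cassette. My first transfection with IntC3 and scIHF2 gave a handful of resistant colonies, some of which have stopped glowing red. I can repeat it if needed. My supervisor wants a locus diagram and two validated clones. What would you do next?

Start by drawing the diagram with your donor opened at attL. When attB and attL share a plasmid, IntC3 usually yields attP × attL insertions with the backbone still in place. If you validate against the textbook attB product alone, you could throw away your targeted clones.

First, align attL with the pad's attP and copy out the full circle. You should get genomic flank, promoter, attP, backbone, attB, zeocin gene, cassette, attL, tdTomato, genomic flank. Swapping arms between POP′ and BOP′ returns those same two sites, so do not label either end attR.

Second, look at where the zeocin gene lands. The backbone stands between it and the promoter, which might explain your low colony count. Keep the colonies you have, but use an independently driven marker for any repeat. Pick generously, since most resistant, nonred colonies may fail confirmation.

Third, sketch the other possibilities, which are the whole donor entering at attB and a circle entering after losing its backbone. Run four PCRs on every colony and on parental cells: promoter to backbone (A), cassette end to tdTomato (B), promoter to zeocin gene (C), and backbone to tdTomato (D). Short products in A and B indicate attL entry, C and D indicate whole-donor attB entry, and C and B indicate the backbone-free insert.

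Fourth, subclone the positives and sequence both boundaries. Use PCR across the interior, including the unused attB, to confirm the order. Establish copy number by Southern blot with a fragment that runs into the flank.

Finally, decide whether this structure suits the project. Remove attL from the donor if you need entry at attB. Eliminating backbone takes its own verified step, such as Flp excision between added FRT sites.

The attL preference has only been examined under a narrow set of conditions, so treat the diagram as provisional until your sequences agree with it.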